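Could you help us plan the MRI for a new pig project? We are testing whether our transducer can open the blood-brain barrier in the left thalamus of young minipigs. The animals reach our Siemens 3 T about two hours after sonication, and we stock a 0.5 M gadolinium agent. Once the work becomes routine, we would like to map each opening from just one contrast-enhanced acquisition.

The decision that matters most is to make that acquisition T1-SPACE (T1-weighted 3D variable-flip-angle turbo spin echo). A subtle thalamic leak may merge with neighboring tissue on MPRAGE. FLASH reduces that camouflage, yet its bright vessels can get counted as opening. SPACE attenuates flowing blood while retaining signal from gadolinium lodged in tissue.

1. Before injecting, run an MPRAGE for anatomy and any susceptibility or oxygenation scans.
2. Load the T1 SPACE preset, keeping its echo train length, bandwidth and flip-angle schedule. Set TR to 700 ms, TE to around 6.4 ms and voxels to 0.5 mm isotropic.
3. Begin with a transverse 128 × 128 × 96 mm field of view, right-to-left phase encoding and prescan normalization. Enlarge the field if the head wraps. Try a 15-channel knee coil if it fits.
4. Pilot the settings. Blurred foci call for a shorter train, and noisy images call for more averages.
5. Give 0.2 mL/kg of your agent, equal to 0.1 mmol/kg. Injecting around 2.5 hours after sonication works in macaques, but confirm that in pigs. Scan repeatedly during piloting to select the post-injection delay, then lock both timings.
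6. Align SPACE to the anatomy and contour enhancement over the full beam path, since the skull can break the opening into pieces.
7. Make sure that major vessels are dark and the right thalamus has no matching spots. Review axial, coronal and sagittal views to reject slow veins and normal choroid plexus.

This advice draws on limited macaque experience, and findings elsewhere are mixed. The preference over FLASH is reasoned from blood suppression. For your first pigs, therefore, add a post-contrast gradient echo, alternate which goes first, and compare (target mean − mirrored mean) / noise standard deviation. Should you later need permeability or concentration, you will need dynamic imaging or T1 mapping.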